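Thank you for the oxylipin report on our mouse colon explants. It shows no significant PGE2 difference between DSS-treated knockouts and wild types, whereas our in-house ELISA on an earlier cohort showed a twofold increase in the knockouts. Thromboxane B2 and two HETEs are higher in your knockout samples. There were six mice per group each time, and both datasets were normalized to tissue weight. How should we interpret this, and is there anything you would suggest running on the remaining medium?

I would treat the PGE2 increase as unconfirmed, but not disproved. Both the cohort and the method changed, so the most useful next step is to run your ELISA on the same medium we analyzed. These are the explanations I would consider, likeliest first.

1. The cohorts differed, or the effect was missed by chance. DSS severity varies considerably, and six mice per group can miss or exaggerate a twofold change. Check whether the confidence interval for our knockout to wild type ratio includes two, and compare weight loss, histology, sampling day and colon segment.

2. The ELISA measured something besides PGE2. Related prostanoids or matrix components can inflate the reading, whereas mass spectrometry is more selective. The higher thromboxane B2 suggests that your knockouts make more of other cyclooxygenase products, which the antibody might partly read as PGE2. Check the kit's cross-reactivity list, and test serial dilutions and spike recovery. If either test fails, use C18 extraction before assaying. Cross-reacting lipids can pass both tests and survive that cleanup. They don't affect every kit or sample type, so check yours with the comparison below.

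3. Culture or storage differed. Compare incubation time, serum content and freeze-thaw history, and standardize them next time. Edema also distorts wet weight, so normalize to protein or DNA if tissue remains.

For the comparison, run all twelve samples on one plate at two dilutions, with unused medium as a blank. If the ELISA also shows no difference, cohort variation is the likely answer. If it shows twofold again while mass spectrometry does not, suspect the ELISA and use mass spectrometry for PGE2. Sending us any medium left from the earlier cohort would test the original finding directly. Keep the remainder at minus 80°C in single-use aliquots.

The thromboxane B2 and HETE increases are worth following up, provided they survive correction for multiple comparisons. Thromboxane with 12-HETE would suggest platelets or blood in the tissue, while 5-HETE would point toward leukocytes. If volume allows, measure IL-6 and CXCL1 to see whether the knockouts were simply more inflamed.

Should it remain unresolved, use a new cohort of cohoused littermates, sized from the variance you observed, with PGE2 as the prespecified endpoint.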